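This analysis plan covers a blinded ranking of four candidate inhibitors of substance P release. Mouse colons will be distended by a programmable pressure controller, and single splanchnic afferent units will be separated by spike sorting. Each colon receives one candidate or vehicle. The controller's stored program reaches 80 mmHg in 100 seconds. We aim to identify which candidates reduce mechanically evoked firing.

We will replace the stored program, because such short ramps evoke no detectable substance P contribution and could make every candidate appear ineffective. Two 0-40 mmHg references will precede treatment and one 0-120 mmHg test, all rising at 12 mmHg/min. The endpoint is the area under the test's pressure-response curve, with firing above rest normalised to the second reference's peak increase and averaged per colon. We anticipate reductions of up to about a third. Because supporting evidence is sparse, null results will count only if an added aprepitant group (10 µM) shows inhibition.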